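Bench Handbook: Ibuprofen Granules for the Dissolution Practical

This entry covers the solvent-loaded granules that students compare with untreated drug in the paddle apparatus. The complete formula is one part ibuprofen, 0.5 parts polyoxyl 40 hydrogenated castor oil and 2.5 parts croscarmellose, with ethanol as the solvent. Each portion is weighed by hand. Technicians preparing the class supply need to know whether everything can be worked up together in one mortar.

Mixing order needs attention when microcrystalline cellulose would be dried with the drug solution, which can hasten or delay release, with inconsistent results across laboratories. This formula contains none, so use the ordinary single-mortar procedure.

1. Dissolve the ibuprofen and surfactant in minimal ethanol so that they spread evenly.
2. Knead in all the croscarmellose, since it is the intended carrier.
3. Dry at 40 °C for a day to remove solvent, then sieve for consistent granules.
4. Check dissolution against untreated drug to confirm that the batch suits the class.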